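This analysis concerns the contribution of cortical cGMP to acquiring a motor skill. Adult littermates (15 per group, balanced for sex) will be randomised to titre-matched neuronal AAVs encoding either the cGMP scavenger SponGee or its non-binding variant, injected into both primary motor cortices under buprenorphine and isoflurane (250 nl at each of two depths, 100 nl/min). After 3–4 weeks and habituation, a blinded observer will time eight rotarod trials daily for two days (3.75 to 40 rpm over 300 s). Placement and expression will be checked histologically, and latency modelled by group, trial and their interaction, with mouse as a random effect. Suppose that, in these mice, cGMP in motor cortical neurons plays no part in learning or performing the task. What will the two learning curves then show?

I'll follow the latency back to where a group difference could enter, starting with the injection. Needle damage, infection and foreign protein in both motor cortices could impair performance. However, both groups receive the same surgery, drugs, viral dose and almost the same protein, followed by weeks of recovery. Any cost should shift both curves together. Separating them would take a substantial difference in expression or toxicity, which is unlikely with these matched constructs, and histology would reveal a gross mismatch.

Inside the neuron, SponGee holds cGMP that would otherwise reach its targets or be hydrolysed, while the variant leaves it free. By assumption, that difference does nothing for this task, including through cGMP-regulated phosphodiesterases. Could the sponge capture cAMP directly? Its binding sites come from protein kinase G and favour cGMP, so I doubt it would remove enough continually replenished cAMP to alter learning. Some virus may travel up the needle track, but 500 nl per hemisphere should stay mostly cortical, and substantial striatal spread would be visible.

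Finally, performance becomes a time. Fatigue, clinging and body weight affect that number, but randomisation and sex balance give them no reason to favour either group, and the 300 s limit applies equally.

I therefore expect two rising, essentially overlapping curves, with latency improving over the first day and the gain largely retained and levelling off on the second. The model should show a trial effect, with no group effect or interaction beyond sampling noise.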